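A natural-products chemist would assume that two exact masses mean two compounds in the extract. Yet a surfactant with one rhamnose sugar can also register as its two-sugar relative, probably by capturing loose sugar inside the mass spectrometer's ion source.

A synthetic chemist likewise expects deprotection to give one product. With a very electron-rich bromoarene, hydrochloric acid can give bromine-free and chlorinated versions too, probably through reversible bromination. Either way, the procedure adds entries to the inventory.

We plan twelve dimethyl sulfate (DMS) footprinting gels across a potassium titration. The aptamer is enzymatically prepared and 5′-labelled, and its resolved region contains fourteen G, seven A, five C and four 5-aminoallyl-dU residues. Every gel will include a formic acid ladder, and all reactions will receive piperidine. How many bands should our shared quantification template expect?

Cleavage chemistry can enlarge this inventory too, since one residue falls outside its usual rules. A template listing only purines would attach guanine numbers to the wrong bands on all twelve gels.

The specific fact, still unexplained, is that aminoallyl-dU gives a band in both reactions. Build the template accordingly.

1. Allow 25 ladder positions, covering A, G and aminoallyl-dU.
2. Allow 18 DMS positions, covering G and aminoallyl-dU, and judge their strength from a lithium reference lane.
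3. Anchor the numbering on a recognisable cluster, and verify it on the first gel before running the rest.
4. Fit titration curves to the fourteen guanines only, recording the other four bands separately.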